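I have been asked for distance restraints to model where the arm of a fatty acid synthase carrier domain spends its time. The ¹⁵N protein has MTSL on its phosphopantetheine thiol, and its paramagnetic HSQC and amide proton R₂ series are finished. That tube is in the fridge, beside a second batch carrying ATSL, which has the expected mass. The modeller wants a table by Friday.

Every distance depends on my diamagnetic reference, so I will reduce the original tube. ATSL can restrict this arm into two long-lived states of identical mass, splitting the most informative peaks. Using one component would roughly double my intensity ratios and lengthen the restraints. That evidence comes from one protein, so I will check my reference against holo for doubling.

I will add fivefold excess ascorbic acid, wait two hours at 25 °C, recheck the pH and remeasure once recovered peaks stop growing. My restraints will come from Γ₂ = R₂(paramagnetic) − R₂(reduced).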